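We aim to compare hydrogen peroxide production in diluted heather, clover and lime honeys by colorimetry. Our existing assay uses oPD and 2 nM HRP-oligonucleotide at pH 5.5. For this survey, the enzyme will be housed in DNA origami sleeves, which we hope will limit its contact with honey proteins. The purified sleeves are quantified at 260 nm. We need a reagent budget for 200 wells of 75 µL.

Swapping in sleeves at 2 nM is the customary choice, but DNA concentration does not establish peroxidase activity. Open tubes with four capture strands can run about five times slower per mole with oPD at pH 5, and slower again with TMB. Closed, highly occupied cages can run nine to ten times faster with ABTS at pH 7.5. Because this disagreement remains unexplained, our budget will rest on a pilot.

We will titrate separately loaded batches from 0.2 to 80 nM in buffered honey with a fixed peroxide concentration. The benchmark will be 2 nM conjugate plus non-capturing sleeves in that same mixture. Sleeves without capture strands will undergo loading and cleanup to detect free enzyme contamination.

After blank subtraction, the initial slope per nM of sleeves divided by that of conjugate gives r, with empty sleeves already accounted for. We will use 2 / r nM and verify endpoint colour. The survey requires 30 / r pmol, so the scaffold order will be that amount plus pilots and repeats, all divided by fractional recovery.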